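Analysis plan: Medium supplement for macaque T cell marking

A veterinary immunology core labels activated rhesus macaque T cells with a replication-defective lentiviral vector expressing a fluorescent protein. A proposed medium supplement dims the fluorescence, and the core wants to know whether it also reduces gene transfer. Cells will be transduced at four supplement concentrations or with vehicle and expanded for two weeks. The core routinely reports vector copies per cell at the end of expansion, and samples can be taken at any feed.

Conventional practice counts copies after expansion has diluted unintegrated DNA, but that count also depends on which cells multiplied. If expressing cells are outgrown and the supplement silences the vector, controls will lose more copies than treated cultures. Reduced gene transfer could then look like no effect, or even an improvement.

We will therefore measure integration around day 3 by nested Alu-LTR qPCR, validated for this vector and macaque DNA and normalized to a single-copy gene. The primary result will be treated copies per cell divided by vehicle copies per cell.

We will resample the same cultures around day 7 and calculate retention, R, as day 7 divided by day 3 copies per cell. R(treated)/R(vehicle) gives the inflation caused by waiting. If it grows with concentration, final counts will be labeled as persisting vector. If retention is similar throughout, including at the end of expansion, the routine endpoint will stand.

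This selection is inferred from HIV reporters in cells from few human donors. It may not occur with our vector, and the paired samples will test that.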